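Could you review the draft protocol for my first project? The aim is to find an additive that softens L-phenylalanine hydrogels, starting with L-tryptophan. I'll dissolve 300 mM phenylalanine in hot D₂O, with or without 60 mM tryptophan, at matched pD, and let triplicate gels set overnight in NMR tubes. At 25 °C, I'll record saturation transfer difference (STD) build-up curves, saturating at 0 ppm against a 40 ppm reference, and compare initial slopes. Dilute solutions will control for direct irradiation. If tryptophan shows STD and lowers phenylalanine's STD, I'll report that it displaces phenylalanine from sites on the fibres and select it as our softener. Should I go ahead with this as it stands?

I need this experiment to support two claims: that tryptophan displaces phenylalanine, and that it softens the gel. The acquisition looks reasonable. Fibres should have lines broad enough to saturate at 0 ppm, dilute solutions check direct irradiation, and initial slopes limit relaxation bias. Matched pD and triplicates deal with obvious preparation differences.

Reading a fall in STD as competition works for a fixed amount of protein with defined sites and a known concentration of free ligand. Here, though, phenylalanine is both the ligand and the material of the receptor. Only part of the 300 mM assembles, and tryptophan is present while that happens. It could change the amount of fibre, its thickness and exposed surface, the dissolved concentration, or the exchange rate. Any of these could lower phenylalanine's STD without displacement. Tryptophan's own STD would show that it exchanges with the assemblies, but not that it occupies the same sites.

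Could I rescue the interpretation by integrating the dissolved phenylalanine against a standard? In part. Rigid fibres give no sharp solution signal, so subtracting the visible concentration from 300 mM tells me how much has assembled. If tryptophan drives phenylalanine out of the network, the dissolved pool should grow. If that pool shrinks while STD falls, I have more solid, and little reason to expect softening.

I need to ask the same question of tryptophan. It has the same zwitterionic head group and an aromatic side chain, so it might be built into the fibres while still exchanging at their surface. That could satisfy both STD criteria while adding to the network, and perhaps stiffening it. I can't tell from the structures whether it does, but the proposed rule would call that outcome softening.

I wouldn't go ahead as written. I'd quantify both dissolved amino acids in fully relaxed spectra, and look for rigid tryptophan by carbon-13 CP/MAS of the wet gels, comparing with pure solid tryptophan to recognise separate crystals. Only then would I interpret the STD, and I'd want a lower measured storage modulus before calling tryptophan a softener.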